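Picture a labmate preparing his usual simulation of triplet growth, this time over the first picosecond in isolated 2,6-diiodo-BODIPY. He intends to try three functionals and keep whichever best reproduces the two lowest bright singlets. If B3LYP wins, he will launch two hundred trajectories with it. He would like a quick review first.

His test misses the states that carry the strong spin–orbit coupling. In core-iodinated BODIPYs, B3LYP gets the bright singlets right while placing the iodine (n,π*) states more than 1 eV too low, owing to their charge-transfer character. He should compare ten excited singlets and ten triplets with ADC(2), pairing them by orbital character and covering the (n,π*) and C–I σ* states. M06-2X and Tamm–Dancoff BHLYP both largely correct the misplacement. For the two hundred trajectories, he should start with Tamm–Dancoff BHLYP-D3 and propagate S0–S6 and T1–T10.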